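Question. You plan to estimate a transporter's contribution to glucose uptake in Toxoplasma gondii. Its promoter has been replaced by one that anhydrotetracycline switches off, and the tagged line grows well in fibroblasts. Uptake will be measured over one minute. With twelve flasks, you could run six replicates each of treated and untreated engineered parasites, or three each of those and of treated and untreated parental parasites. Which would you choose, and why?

Model answer. The first design relies on a starting state that preparation has already altered. If that alteration mimics the effect sought, the measured difference is too small. Geochemists meet this when they estimate weathering products by subtracting what can be extracted from freshly crushed rock. Crushing probably creates reactive surfaces, inflating the baseline until the answer can turn negative.

Here the replacement promoter or tag might lower uptake before any drug is added, making the transporter seem minor. Extra replicates would only make that underestimate more precise. For this Toxoplasma line it is a suspicion, which the parent can settle.

I would choose the second design. In Plasmodium, a TetR-DOZI knockdown can grow well yet transport poorly with its gene switched on, so equal arms may both be defective. A within-line ratio cancels that defect and cannot show that normal protein levels are dispensable. I would measure initial uptake per parasite in all four groups and compare each engineered arm with the matching parent, with confidence intervals. Only if the untreated engineered line closely matched the parent would I treat it as normal.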